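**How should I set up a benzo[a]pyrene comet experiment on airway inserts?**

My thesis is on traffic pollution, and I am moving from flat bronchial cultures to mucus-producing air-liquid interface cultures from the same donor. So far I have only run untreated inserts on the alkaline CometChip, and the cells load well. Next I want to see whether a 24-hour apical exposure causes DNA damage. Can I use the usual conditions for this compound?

**Best answer**

The natural first try is 1 mM hydroxyurea plus 10 µM cytarabine, the familiar mix for making breaks accumulate during adduct removal. Your flat cultures can handle it, but after differentiation it puts extra DNA into the tails of solvent controls. You then have less room to detect your compound. Dropping the mix altogether risks a false negative.

Cut both drugs fourfold, to **0.25 mM and 2.5 µM**, and keep them in the lower chamber for the entire exposure. Only one lab's work backs those numbers, so spend some inserts checking zero, one-eighth, one-quarter, one-half and full strength, each with and without benzo[a]pyrene.

Use about 0.57 µg/cm² for that check, calculated as concentration times applied volume over insert area. At 0.23 µg/cm² or below, you may see nothing even with suitable inhibitors.

Go forward with a strength that gives a distinct increase while solvent controls sit at roughly 20% tail DNA. Watch barrier resistance and apical LDH too, especially if you later approach 1.14 µg/cm², where toxicity can complicate the reading.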